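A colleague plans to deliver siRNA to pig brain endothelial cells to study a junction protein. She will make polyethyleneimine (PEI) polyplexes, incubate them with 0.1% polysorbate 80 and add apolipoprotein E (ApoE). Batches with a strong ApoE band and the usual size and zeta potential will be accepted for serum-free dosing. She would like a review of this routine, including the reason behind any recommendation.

An ApoE band comes from protein recovered with the particles, while size and zeta potential come from their movement in buffer. None of these measurements involves a cell. PEI polyplexes made her way meet all three criteria, yet their uptake in serum-free glioma cultures falls to the free-siRNA level. She needs to check whether pig endothelium behaves likewise.

I recommend adding ApoE straight to the formed polyplexes, at 12.5 µg/mL for one hour at room temperature. She should compare them with uncoated polyplexes and free siRNA by flow cytometry after trypan blue quenching, then test silencing against a scrambled sequence. Any polysorbate preparation should be run with and without ApoE.

The reason is only partly understood. Polysorbate is responsible, since it blocks PEI uptake with no ApoE present. It might make the complexes come apart in medium, shield intact ones, or act on the cells, but none of these explanations is established.

She should remove the precoat, accept batches on their performance in cells, and use ApoE only if it improves silencing of her junction protein.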